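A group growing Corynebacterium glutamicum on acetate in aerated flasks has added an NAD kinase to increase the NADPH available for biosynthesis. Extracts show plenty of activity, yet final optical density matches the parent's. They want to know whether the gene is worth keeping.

Final density records benefit and damage together. Extra NADPH multiplies biomass by B, while any reactive oxygen species (ROS) it provokes leave a fraction D. The engineered/parent ratio is B × D, which can equal one despite a real benefit. Antioxidant protection moves D toward one, so grow both strains with and without it and calculate I = protected ratio / unprotected ratio. Keep the gene if both I and the protected ratio reliably exceed one. Evidence comes from one yeast lineage, and other labs' findings vary, so check ROS in these cells.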